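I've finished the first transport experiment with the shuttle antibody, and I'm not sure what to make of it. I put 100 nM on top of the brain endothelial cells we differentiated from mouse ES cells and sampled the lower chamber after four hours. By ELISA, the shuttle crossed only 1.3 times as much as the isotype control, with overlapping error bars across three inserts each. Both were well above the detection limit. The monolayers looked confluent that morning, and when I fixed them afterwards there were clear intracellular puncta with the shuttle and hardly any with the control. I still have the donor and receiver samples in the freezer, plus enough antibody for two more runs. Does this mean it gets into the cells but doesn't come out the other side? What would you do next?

Not necessarily. My first suspicion is that leak between cells is masking transport, since the control crossed readily and confluence doesn't establish tightness. These cells need about a week on inserts to tighten, so check whether you dosed early. The puncta support uptake but say little about exit.

Use your frozen samples to calculate the percentage of control that crossed. Roughly 0.1% or less suggests a tight layer, whereas approaching 1% points to leak.

If it's leaky, optimise without antibody, using resistance and 70 kDa dextran. Coat with collagen IV/fibronectin, feed daily with retinoic acid and find your line's plateau, usually within days 5 to 10, aiming for at least 300 Ω·cm². Failing that, test denser seeding or hydrocortisone. Then run a pulse-chase on inserts that pass: load for an hour, wash both sides, move to fresh wells and measure release over four hours, plus cell lysate.

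If it's tight, retention becomes likelier. Co-stain your fixed cells for LAMP1, and try 10 nM in that pulse-chase, since high receptor occupancy can favour degradation. Save the last run for confirmation.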